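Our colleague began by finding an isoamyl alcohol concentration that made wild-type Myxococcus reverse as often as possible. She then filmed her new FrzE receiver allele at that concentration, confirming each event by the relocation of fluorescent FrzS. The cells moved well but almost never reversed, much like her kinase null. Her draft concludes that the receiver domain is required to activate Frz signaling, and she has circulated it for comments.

Optimizing the dose on wild type is customary, but it selects the very condition in which a missing inhibitor can pass for a missing activator. Without the receiver's restraint, strong stimulation shuts reversals down, probably by over-signaling. Her careful scoring establishes that reversals are rare, but leaves the level of signal open.

She should repeat all three strains from zero stimulus through the wild-type plateau, with closely spaced points around half the plateau dose. A lost brake should give more reversals than wild type at the bottom of the range and fewer at the top. A forced saturating fit would conceal this.

She should then delete frzZ, which encodes an amplifier, in her mutant. Her draft predicts no improvement. Excess signaling predicts that reversals at her original dose will return to about the rate of a frzZ single mutant.

Finally, pairing her allele with hyperactive FrzCD, without alcohol, will show whether the collapse occurs independently of chemical toxicity. If these checks agree, she should describe an inhibitor, while stating that the mechanism of collapse is unknown.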